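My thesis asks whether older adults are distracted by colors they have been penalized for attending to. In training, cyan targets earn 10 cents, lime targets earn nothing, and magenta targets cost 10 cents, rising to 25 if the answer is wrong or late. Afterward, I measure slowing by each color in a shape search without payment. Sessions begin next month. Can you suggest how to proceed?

You could end up reporting that punished colors capture attention when spotting magenta really saved people 15 cents. Make wrong and late answers free for all three colors. Correct magenta answers should lose 10 cents with 80% probability and otherwise win 10. Flip this for cyan, and keep lime at zero. Expect most responding to survive, though you should pilot your deadline with this age group. Keep tallies of correct answers and always display the lowest-scoring color. At debriefing, identify who linked color to money, because strategic nonresponding predicts magenta capture particularly in them.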